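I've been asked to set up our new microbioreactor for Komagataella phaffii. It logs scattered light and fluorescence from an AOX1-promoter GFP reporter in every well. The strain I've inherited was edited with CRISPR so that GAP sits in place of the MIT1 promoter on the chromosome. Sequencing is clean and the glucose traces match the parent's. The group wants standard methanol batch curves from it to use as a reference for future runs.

A tidy edit still leaves just one GAP-driven MIT1, without the rise that methanol normally triggers. I expect slower biomass accumulation and weaker reporter expression, so these curves would make an activator shortage our standard. The glucose traces can't reveal that.

I'll give the first plate to the unedited parent, a native-promoter complement, this strain, and verified two- and three-copy derivatives. It needs to run for days. GFP persists and could disguise fading transcription, so spare wells will supply RNA at zero and hourly to four hours. I'll measure MIT1, AOX1, DAS and FLD1 against ACT1, scaling everything to the glucose-grown complement.

The instrument also misses formaldehyde. I'll combine equal volumes of supernatant and Nash reagent, hold them at 30°C for 30 minutes, and read at 410 nm, diluting into the 0.04–0.2 mM standard range.

The lowest dosage with control-like growth and clearance wins. Two copies may suffice, though I must confirm that in these wells. For runs comparing methanol concentrations, I'll keep the parent, because added copies won't bring that response back.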